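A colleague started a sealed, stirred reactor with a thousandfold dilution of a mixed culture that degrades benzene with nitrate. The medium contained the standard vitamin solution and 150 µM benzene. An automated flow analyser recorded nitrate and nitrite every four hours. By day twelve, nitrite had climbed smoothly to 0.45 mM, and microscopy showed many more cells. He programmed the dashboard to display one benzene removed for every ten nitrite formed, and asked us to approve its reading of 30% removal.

We should not approve that reading, because the reactor has probably removed little or no benzene. After such a large dilution, degraders can remain inactive while their neighbours multiply and reduce nitrate, apparently using vitamins or other additives. This can produce nitrite on the scale seen here, even when the recipe looks too lean. Frequent readings make the curve precise, but they cannot identify the electron donor.

The display should be relabelled as nitrate-reducing activity, and the work should continue as follows.

1. Measure benzene by gas chromatography now and at regular intervals. This matters more than any adjustment to the analyser.
2. Set up replicate sealed bottles with the same medium and dilution, including uninoculated, benzene-free and vitamin-free sets. Similar nitrite without benzene would point to other donors. The role of vitamins is inferred from timing, so the vitamin-free set is a useful test.
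3. Plot nitrite formed against nitrate consumed, and benzene against nitrite. Look for the point where nitrite falls below the one-for-one line, and confirm that benzene starts falling there. No fixed nitrite concentration marks this change.
4. Compare vessels by degradation stage, since identical starts can have very different lags.
5. Follow candidate degraders, such as Peptococcaceae, by multiplying their copy-number-corrected 16S fraction by the total cell count. A crowded microscope field does not show that they have grown.
6. Assuming denitrification, calculate electrons accepted as 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). Subtract the benzene-free value and compare the remainder with 30 electrons per benzene lost, allowing for biomass.

Simply adding a background offset to the dashboard would not repair it. Nitrite tends to accumulate more slowly once benzene use begins, so the theoretical yield could then understate removal severalfold.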